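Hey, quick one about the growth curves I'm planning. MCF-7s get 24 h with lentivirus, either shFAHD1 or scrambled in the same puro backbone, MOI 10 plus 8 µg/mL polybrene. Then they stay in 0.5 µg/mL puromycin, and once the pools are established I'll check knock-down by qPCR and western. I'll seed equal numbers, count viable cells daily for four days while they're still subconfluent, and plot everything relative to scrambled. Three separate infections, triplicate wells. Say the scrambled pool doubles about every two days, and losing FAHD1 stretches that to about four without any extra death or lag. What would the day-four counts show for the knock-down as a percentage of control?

With equal seeding, no lag and no extra death, this comes down to how many doublings each pool fits into four days. Scrambled doubles every two days, so it gets through two doublings and ends at four times the starting number. The knock-down doubles every four days, so it gets through one and ends at twice the starting number. If you seeded 20,000 cells per well, that would be roughly 80,000 versus 40,000.

The polybrene and puromycin shouldn't distort that comparison. Both pools have the same backbone, MOI and selection, and you're counting established pools, so any shared burden is already built into the doubling times you've given me. Keeping the wells subconfluent also means that scrambled won't plateau and let the knock-down catch up.

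On your plot relative to scrambled, the gap will widen steadily, with the knock-down at roughly 84% on day one, 71% on day two and 59% on day three. That falling line reflects slower growth, as the knock-down cells are still increasing in number throughout. Average the triplicate wells within each infection and use the three infections as your replicates, expecting some scatter around these figures.

By day four you'll have a twofold increase against a fourfold one, so the knock-down count should be about 50% of the scrambled control.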